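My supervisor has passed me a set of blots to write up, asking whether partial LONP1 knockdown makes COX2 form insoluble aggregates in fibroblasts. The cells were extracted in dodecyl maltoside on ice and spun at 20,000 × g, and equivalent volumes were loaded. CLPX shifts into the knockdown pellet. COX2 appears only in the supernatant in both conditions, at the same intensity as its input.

With a membrane protein in mild detergent, I need to consider whether the pellet exaggerates aggregation. That happens when incompletely extracted membranes or loose assemblies carry the target down, and it is why excess pellet signal calls for comparing lysates with and without sonication before the spin.

Here there is no COX2 in the pellet to explain. Detergent alone has already extracted it, and the supernatant accounts for the input, so I have no sign that an insoluble pool was lost during washing. Sonication would have no pelleted COX2 to release. I can use the blots as they are.

I'll measure the bands on unsaturated exposures, subtract background, and calculate pellet/(pellet + supernatant) for each replicate. Total COX2 gets its own panel, since abundance can change independently of solubility. The CLPX shift shows that the procedure can recover insoluble protein.

My write-up will say that this knockdown produced no detectable insoluble COX2 under these extraction conditions. That answers the question, although it does not establish that COX2 is correctly folded or assembled.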